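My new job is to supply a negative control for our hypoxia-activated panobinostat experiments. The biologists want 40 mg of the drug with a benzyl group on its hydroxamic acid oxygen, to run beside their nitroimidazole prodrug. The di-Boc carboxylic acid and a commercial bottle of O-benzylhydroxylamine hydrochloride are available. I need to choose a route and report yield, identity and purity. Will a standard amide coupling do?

The case that would make me change routes is the 1-methyl-2-nitroimidazol-5-ylmethyl mask. Experience with its alkoxyamine is that it is unstable, for reasons nobody has pinned down. For that target I would build the protected hydroxamic acid and then alkylate it with the chloride.

My compound, though, carries benzyl. The nitroimidazole belongs to the other compound in the assay and never enters my flask. O-Benzylhydroxylamine is sold as a salt and couples well, and it brings the oxygen–benzyl bond ready-made. Alkylation would cost me a quarter to a half of my material just in making the hydroxamic acid, and it would bring in sodium hydride in DMF for no benefit.

First, I'll work back from 40 mg to the amount of acid I need, leaving a margin for coupling, deprotection and purification. I'll check by proton NMR that both Boc groups are present, since a free secondary amine would compete in the coupling.

Second, I'll dissolve the acid in dry THF and add PyBOP and triethylamine, followed by the alkoxyamine salt. I must include an additional equivalent of base for each equivalent of hydrochloride to free the nucleophile.

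Third, I'll stir at room temperature and watch the acid disappear by TLC or LC-MS. After an aqueous workup, I'll run a column to remove the PyBOP by-products, weigh the dried material, and confirm it by NMR and mass spectrometry.

Fourth, I'll take off the Boc groups with acid, checking that both have gone, and purify again.

Finally, I'll record the overall yield, spectra and HPLC purity. I'll look specifically for free panobinostat, because a little active inhibitor would spoil a negative control.

The standard coupling is the right choice, and I'll set it up with the bottle we have.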